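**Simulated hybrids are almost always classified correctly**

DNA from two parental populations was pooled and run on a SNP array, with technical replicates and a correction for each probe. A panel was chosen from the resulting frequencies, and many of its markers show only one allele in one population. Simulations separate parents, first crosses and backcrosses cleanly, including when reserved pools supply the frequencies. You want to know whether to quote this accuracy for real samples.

**Possible cause.** Pooling may have inflated Fst and hence power. Random error contributes roughly its variance divided by between-population heterozygosity. Rare shared alleles may also escape detection, with estimates clipped to 0 or 1. Reserved pools suffer from both effects. A high r² is no assurance, particularly from a regression through the origin, so inspect the residuals.

**Remedy.**

1. Measure the bias in your own material. Obtain individual and pooled results for the same samples, preferably ones that did not calibrate the probes. Compute Fst from each against an identical comparison population, both genome-wide and for the panel. Record the differences.

2. Remove apparent fixation. Substitute ε for pooled zeros and 1 − ε for pooled ones. Try 0.025, then tune ε to the real frequencies of alleles that the pools reported as absent.

3. Narrow the gap between populations. For each frequency f, generate values from Beta(kf, k(1 − f)), initially with k = 200. Retain the first that is closer than f to the other parent's frequency. Do not resample in both directions, which adds more noise. Apply this to any population with pooled data, even if only part of it was pooled. Leave populations typed entirely as individuals alone.

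4. Verify the effect. Panel Fst between the simulated parents should have decreased by at least the panel difference from step 1. If it has not, use a smaller k. Estimate classification accuracy from this version.

5. Deal separately with the optimism from picking the best markers, by simulating again with populations that were not used to pick them.

**Limits.** Evidence on the size of the bias is narrow, so do not skip step 1. Degraded DNA may do worse, and the procedure is untested for pooled sequencing or real hybrids. Label the adjusted frequencies as deliberately conservative.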